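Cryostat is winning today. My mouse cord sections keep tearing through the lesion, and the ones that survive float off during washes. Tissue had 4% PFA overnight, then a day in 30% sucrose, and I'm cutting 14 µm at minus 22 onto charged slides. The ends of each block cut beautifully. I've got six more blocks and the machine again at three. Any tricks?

The lesion is probably under-cryoprotected and more fragile than the surrounding cord, since the ends cut well. The floating is most likely insufficient drying, made worse by torn sections lying unevenly.

For three o'clock, try this on one block:

1. Equilibrate it in the chamber for 30 minutes at about minus 18, and fit a fresh blade just before the lesion. If sections crack, go slightly warmer, and if they bunch up, go colder.
2. Cut at 20 µm with a slow, steady stroke, keeping that thickness across animals you'll compare.
3. If a cavity opens, smear a little OCT into the face and let it freeze before cutting.
4. Collect onto fresh, room-temperature charged slides. Dry for 30 to 60 minutes at 37°C, or overnight at room temperature, and again after freezer storage.
5. Wash slides flat with gentle pipetting. If a test slide still lifts, fix the dried sections in 4% PFA for ten minutes, or switch to gelatin-subbed slides.

If it still tears, save the other five. Tape transfer is the best rescue if you can borrow it. Otherwise, thaw one, return it to 30% sucrose for two to three days, and re-embed, accepting some freeze-thaw damage. For future cords, wait a day beyond sinking, then soak overnight in equal parts sucrose and OCT before freezing.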